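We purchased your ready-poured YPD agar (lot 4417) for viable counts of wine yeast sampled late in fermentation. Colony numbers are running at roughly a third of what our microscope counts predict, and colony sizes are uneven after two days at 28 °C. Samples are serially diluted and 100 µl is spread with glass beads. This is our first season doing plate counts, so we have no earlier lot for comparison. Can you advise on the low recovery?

The likeliest explanation is the condition of the cells. Late in fermentation, many are dead or injured by ethanol, so a third of the microscope count is plausible, and survivors start growing at different times, giving uneven colonies. We suggest checking these in order:

1. Dead cells may be inflating the prediction. Stain with methylene blue and count only unstained cells. Some of these may still fail to form colonies, especially after sulphur dioxide addition.
2. Two days may be too short. Keep the plates at 28 °C and recount on days four and seven.
3. Clumps and budding cells each give just one colony. Vortex well at every dilution, and score attached cells as one unit under the microscope.
4. Handling can lose stressed cells. Dilute in 0.1% peptone, plate promptly on room-temperature agar, and count plates with 30 to 300 colonies.

To test the plates themselves, spread a fresh overnight culture of your yeast on lot 4417 and, if possible, on YPD from another source. Healthy cells should give even colonies at roughly 80% or more of the microscope count. Poor recovery on both points to dilution or counting technique.

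If only our plates perform poorly, or they look cracked or shrunken, please send us both counts, photographs and your storage conditions so that we can investigate the lot.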